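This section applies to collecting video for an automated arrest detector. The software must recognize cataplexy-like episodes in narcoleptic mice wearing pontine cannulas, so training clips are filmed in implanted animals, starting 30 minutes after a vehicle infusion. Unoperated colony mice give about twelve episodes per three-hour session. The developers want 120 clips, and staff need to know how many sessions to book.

1. Assume 0.6 episodes per session, because cannulation with infusion can abolish around 95% of arrests.
2. Provisionally budget 200 mouse-sessions, since the ten suggested by colony rates might yield only six clips.
3. Do not estimate yield from intraperitoneal saline sessions, because those stay near baseline.
4. Film a few animals before implantation, after recovery and after vehicle, then revise the booking, as the expected loss is weakly established.
5. Avoid validating the detector with an arrest-suppressing drug here, because counts this low can reveal only large increases.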